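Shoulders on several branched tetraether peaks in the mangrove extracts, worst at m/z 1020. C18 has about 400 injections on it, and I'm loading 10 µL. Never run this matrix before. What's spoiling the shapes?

My best bet is partly resolved isomers. At m/z 1020, brGDGT-Ib shares its exact mass with bridged brGMGTs, which are plausible in mangrove sediment. On C18, brGMGT-Ia can itself give a double peak, presumably isomers, so look just after brGDGT-Ia (m/z 1022), though spacing may vary with your method. Methyl-position isomers can add shoulders at 1036 and 1050.

Inject 2 µL, then run a familiar extract, comparing internal standard shapes.

- If only the mangrove shoulders persist and the standard is sharp, suspect isomers. Halve the gradient slope there and compare MS/MS across each peak. Fall back on normal phase with two silica columns if they won't separate.
- If the smaller injection cures it, suspect strong injection solvent or overload. Stay at 2 µL or match the starting eluent more closely.
- If everything has shoulders, suspect a fouled inlet. Replace the guard, then the column if necessary.

Keep unresolved 1020 areas out of your indices meanwhile.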